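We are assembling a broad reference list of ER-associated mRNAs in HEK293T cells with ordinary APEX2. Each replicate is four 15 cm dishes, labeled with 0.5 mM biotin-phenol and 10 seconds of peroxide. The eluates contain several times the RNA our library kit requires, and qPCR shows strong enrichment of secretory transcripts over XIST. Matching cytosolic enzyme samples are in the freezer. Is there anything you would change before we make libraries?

A hasty verdict that these samples are underlabeled would waste good RNA. The usual probe dose causes trouble when scarce material makes recovery limiting, and that is when 5 mM biotin-aniline helps, adding yield without the off-target capture of concentrated biotin-phenol. Your eluates already exceed the kit's requirement several times over. At the ER, your recipe gives comparable specificity, and extra yield need not reveal extra transcripts. Make the libraries from what you have and call enrichment against the cytosolic samples as usual.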